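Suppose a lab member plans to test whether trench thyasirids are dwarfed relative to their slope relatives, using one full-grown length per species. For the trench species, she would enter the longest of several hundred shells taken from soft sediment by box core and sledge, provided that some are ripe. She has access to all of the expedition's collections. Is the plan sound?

It needs a check first, because these gears can miss large trench thyasirids, mimicking dwarfism, and ripe animals can keep growing.

1. Examine available deep-digging, mud-rich trawl samples. They can hold larger shells, though their advantage is thinly documented.
2. Include supposed relatives, because shape can change with size. Try confirming matches by prodissoconch or DNA, and update the length.
3. Accept a small maximum when such hauls from several sites give many specimens sharing it. Without such hauls, enter "largest examined, full-grown size unconfirmed" and do not infer dwarfism.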